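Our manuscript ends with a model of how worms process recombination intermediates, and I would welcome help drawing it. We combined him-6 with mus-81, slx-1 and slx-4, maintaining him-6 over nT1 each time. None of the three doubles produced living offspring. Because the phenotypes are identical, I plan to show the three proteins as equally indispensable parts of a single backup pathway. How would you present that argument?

Hold the diagram, because those three zeros may not mean the same thing. Descent from an nT1 stock can exaggerate lethality in balancer-free offspring. With hT2, the mus-81 and slx-1 doubles retain roughly 15–20% viability, whereas slx-4; him-6 does appear to be fully lethal. That difference would undermine equal indispensability.

Remake the first two with him-6 homozygous and the chromosome I mutation over GFP-marked hT2, using alleles outcrossed at least four times. Freeze them early. Rederive the slx-4 double too, with another balancer or by genotyping offspring of unbalanced heterozygotes.

Measure hatching from first-generation homozygous mothers. For each pair, multiply the single-mutant viabilities to get the value expected without interaction, about 36% for either nuclease with him-6. Then attempt unbalanced propagation, genotype the survivors, and repeat with second alleles. These checks matter because the balancer evidence is narrow and its explanation unknown.

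Report both routes. If the expected pattern holds, draw MUS-81 and SLX-1 as important without HIM-6, and reserve "essential" for SLX-4.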